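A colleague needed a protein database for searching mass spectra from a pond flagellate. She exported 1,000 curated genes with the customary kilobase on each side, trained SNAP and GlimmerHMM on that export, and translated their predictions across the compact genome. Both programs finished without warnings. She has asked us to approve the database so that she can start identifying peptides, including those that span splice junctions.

Approval should wait until she has tuned the flank length for each program. Long flanks can cost SNAP as much as ten or so points of exon accuracy while sparing GlimmerHMM, and peptides absent from the database cannot be matched. She should retrain on identical genes with 250, 500 and 1,000 bases per side, then compare exact-exon sensitivity and specificity within withheld curated genes. The evidence is too narrow to name her best length in advance. She can then rebuild the database from each program's best model.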